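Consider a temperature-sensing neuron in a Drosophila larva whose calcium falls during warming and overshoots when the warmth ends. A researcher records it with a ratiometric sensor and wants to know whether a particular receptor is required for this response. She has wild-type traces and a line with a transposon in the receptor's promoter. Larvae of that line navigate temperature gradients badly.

Start from what produces the trace. A promoter insertion changes where and how strongly a gene is expressed, leaving an unknown fraction of normal receptor in this neuron. Navigation involves many cells, so its failure cannot establish that the fraction is zero. A surviving signal thus has two explanations: remaining receptor or another pathway. Imaging a verified null alongside the insertion, with the same sensor, removes the first. The answers can differ sharply. In worm AFD neurons, the late CO2 rise increases with promoter allele tax-2(p694) and vanishes with null tax-2(ot25), while some response persists in both.

Next, the trace contains opposite movements that averaging can cancel. The fall and overshoot therefore each need their own (Rf − R0)/R0, with R0 measured just before the relevant temperature change and Rf after it.

Finally, precision depends on collected light, and hence on sensor expression, which a null can reduce, as ot25 does through the gcy-8 promoter. It follows that she should genotype dim larvae, extend exposures as needed, match control settings, and confirm that a normal response would stand above the noise.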